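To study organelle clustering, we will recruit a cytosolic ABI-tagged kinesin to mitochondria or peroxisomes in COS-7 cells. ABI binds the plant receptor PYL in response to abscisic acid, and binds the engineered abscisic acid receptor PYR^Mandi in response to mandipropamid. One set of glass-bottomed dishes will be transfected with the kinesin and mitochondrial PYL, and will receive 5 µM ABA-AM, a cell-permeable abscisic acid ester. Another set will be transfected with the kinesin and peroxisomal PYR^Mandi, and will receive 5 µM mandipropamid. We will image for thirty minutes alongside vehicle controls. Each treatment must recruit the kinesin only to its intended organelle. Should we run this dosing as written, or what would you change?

Specificity depends on where each ligand can go and which receptors are present when it arrives. In the first set, ABA-AM crosses the plasma membrane and is cleaved by esterases, releasing abscisic acid that is largely retained as an anion. It binds mitochondrial PYL, which then captures the ABI-tagged kinesin. Some ester may hydrolyse in the medium, but that would affect the speed or extent of recruitment without changing its destination.

In the second set, mandipropamid enters without needing activation and binds peroxisomal PYR^Mandi, which captures the same kinesin construct. A concentration of 5 µM is reasonable for either ligand, and thirty minutes suits both dimerisation and motor-driven movement. There is no washout or sequential dosing, so ligand persistence is immaterial.

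The obvious concern is cross-reactivity, because the receptors are related and share ABI as a partner. For that to misdirect the kinesin, however, a cell would need to carry the second receptor on the other organelle. Each set receives only one receptor. Even if abscisic acid activated PYR^Mandi at this dose, the ABA-AM dishes contain none, and the mandipropamid dishes likewise contain no mitochondrial PYL. COS-7 cells supply no endogenous equivalents of these plant receptors, so lowering either dose would gain no organelle selectivity.

The remaining routes are independent of the dosing. Anchor mistargeting is a property of the construct, and nothing stated suggests it. Ligand-independent ABI binding or solvent effects would appear in the vehicle controls. Mitochondria and peroxisomes can also move together through contacts or crowding, but such passive displacement would not constitute kinesin recruitment to the wrong organelle.

Run the dosing as written, with 5 µM ABA-AM and 5 µM mandipropamid in their separate dishes and thirty minutes of imaging alongside vehicle controls. Confidence in organelle specificity is high, because each cell contains only the intended receptor.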